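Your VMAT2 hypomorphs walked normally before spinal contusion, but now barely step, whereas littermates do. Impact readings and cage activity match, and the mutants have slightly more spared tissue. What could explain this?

The likeliest explanation is too little monoamine in the surviving descending fibres. VMAT2 loads serotonin, noradrenaline and dopamine into vesicles, and a supply sufficient for normal walking may fail once injury removes most of that input to the lumbar cord. Matching impacts and activity argue against a harder hit or general lethargy.

The quickest test is blinded scoring before and 15 to 30 minutes after a serotonin agonist such as quipazine, against vehicle, in both genotypes. On a separate day, test dopamine drive with the D1/D5 agonist SKF-81297, rescoring at 15 minutes. Both bypass vesicular loading, so a disproportionate rescue without increased general activity supports this explanation, though littermates have less room to improve. Start low, since the mutants may be supersensitive, piloting SKF-81297 from 0.1 towards 1 mg/kg intraperitoneally.

If both fail, try a noradrenergic agonist, then check for spasms and loss of particular tracts or lumbar motor neurons. Trace fibres with serotonin transporter staining, because serotonin staining will undercount depleted axons.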